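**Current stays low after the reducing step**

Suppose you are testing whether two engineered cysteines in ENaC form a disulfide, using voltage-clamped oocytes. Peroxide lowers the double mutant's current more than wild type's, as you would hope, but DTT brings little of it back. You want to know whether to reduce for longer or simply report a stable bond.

**What it means.** You have not yet shown a bond. ENaC in oocytes can suffer extra peroxide inhibition from one engineered cysteine alone, and that inhibition resists DTT. Oxidation of the thiol to sulfinic or sulfonic acid is a possible cause, but the fix does not depend on it.

**How to locate it.** Record the two single mutants in parallel with wild type and the double mutant. From a steady baseline at −100 mV, apply 0.045% peroxide for 3 minutes, wash for 1 minute and add fresh 10 mM DTT for 2 minutes. Finish with 10 µM amiloride and compare after/before ratios of amiloride-sensitive current. Look for a single mutant that falls further than wild type and stays there.

**What to change.** One such mutant is enough to abandon peroxide for the pair. Take fresh oocytes for all four constructs and begin with 1 µM copper sulfate for 40 seconds, a wash and 10 mM DTT for 1 minute, adjusting the copper exposure to your pair. Report copper-induced linking when the effect appears only with both cysteines, holds through the wash and lifts in DTT.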